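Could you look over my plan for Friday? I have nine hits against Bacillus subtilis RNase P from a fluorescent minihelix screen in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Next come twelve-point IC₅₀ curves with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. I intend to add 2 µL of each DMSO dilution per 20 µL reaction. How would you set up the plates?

Hold off on those dilutions, because your 10% DMSO will probably suppress cleavage by itself. Although the high-salt minihelix reaction can take 30%, the mimic in leaner buffer may take just 2%.

Spend the first plate on 0, 0.5, 1, 2, 5 and 10% DMSO under Friday's conditions, comparing initial rates with the solvent-free wells. Unless 10% proves harmless, remake the hits from powder in PEG 200 and aim for 10% final. Check their solubility, titrate PEG the same way, and retain solvent-free wells, since vehicle normalization masks the slowdown.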